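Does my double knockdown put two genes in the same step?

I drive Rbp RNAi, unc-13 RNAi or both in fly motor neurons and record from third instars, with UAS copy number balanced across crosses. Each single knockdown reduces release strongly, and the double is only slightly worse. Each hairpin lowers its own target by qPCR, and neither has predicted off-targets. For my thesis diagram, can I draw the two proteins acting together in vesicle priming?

Not yet, because your Rbp single may already be a partial double. An Rbp hairpin can take away roughly half of the unc-13 message and nearly as much synaptic Unc-13A as an unc-13 hairpin. Either can also lower cac and Rim. A second hairpin might then add little, whether or not the proteins share a step. Testing each line only for its own target hides this.

Sort motor neurons from all three genotypes and a matched non-targeting control, and measure unc-13, Rbp, cac and Rim in every sample. Calculate E^(control Ct − knockdown Ct), where E is amplification per cycle, and divide by the geometric mean of that value for your stable reference genes. Use enough biological replicates to resolve a 30–50% drop. To call a partner intact, you need a confidence interval that excludes meaningful loss. Confirm drops by summing partner staining within Brp puncta.

If unc-13 falls, call the Rbp line a combined perturbation, repeat with a non-overlapping hairpin, and restore Unc-13A before drawing your diagram. How much of the release defect this coupling explains remains unproven.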